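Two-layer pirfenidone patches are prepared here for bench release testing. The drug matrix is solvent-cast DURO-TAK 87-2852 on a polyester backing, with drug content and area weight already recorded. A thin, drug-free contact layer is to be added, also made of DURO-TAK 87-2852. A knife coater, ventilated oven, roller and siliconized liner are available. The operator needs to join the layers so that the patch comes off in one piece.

Cast the contact layer on its own liner, dry it and laminate it to the matrix in the usual way. Lamination becomes a concern when a cured soft silicone gel is pressed onto acrylic, because the gel can detach on removal. That pairing calls for curing liquid silicone on the matrix. Here both layers are the same pressure-sensitive acrylic and bond readily under pressure. The liner's silicone is only a release coating and is discarded with it.

1. Confirm that the drug matrix meets its residual solvent specification. Solvent escapes slowly once covered and can soften the adhesive.
2. Draw the drug-free solution over the release side of the liner, choosing the gap from its solids content and the desired dry weight. Casting separately keeps wet solvent from redissolving the drug layer.
3. Let the coating flash off under extraction, then oven-dry it according to the supplier's guidance. Gradual drying limits blisters.
4. Cool the film and weigh punched discs. Subtract the mass of bare liner and divide by area to verify the coat weight, which can affect release.
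5. Lay the matrix flat and expose its adhesive face. Keep both surfaces free of dust and fingerprints, which reduce contact.
6. Bring the adhesive faces together from one edge, advancing the roller with firm, even pressure to exclude air.
7. Rest the laminate overnight so that the bond develops. Keep the interval before testing consistent, because drug will diffuse into the initially blank layer.
8. Cut the patches with the casting liner still attached to protect the surface, and store them in sealed pouches.
9. Peel a few from a test plate and look for splitting or residue. This routine check catches poor drying or uneven rolling.
10. Measure content and release on the finished patches, since the added layer changes the diffusion path.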